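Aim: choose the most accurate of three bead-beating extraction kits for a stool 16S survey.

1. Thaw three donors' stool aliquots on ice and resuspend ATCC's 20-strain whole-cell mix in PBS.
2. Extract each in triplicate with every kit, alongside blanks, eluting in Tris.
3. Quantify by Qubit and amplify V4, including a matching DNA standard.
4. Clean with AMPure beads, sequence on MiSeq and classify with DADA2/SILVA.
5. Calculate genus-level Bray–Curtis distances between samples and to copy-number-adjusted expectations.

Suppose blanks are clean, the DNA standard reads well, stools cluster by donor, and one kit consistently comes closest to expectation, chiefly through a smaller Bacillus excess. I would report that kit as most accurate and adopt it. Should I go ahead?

Sequencing reports each genus's share of the amplifiable DNA released, so closeness to expectation depends on both extraction and what the tube really contained. Clean blanks make reagent contamination unlikely, and the well-behaved DNA standard argues against primer, cleanup or classification bias. Copy number per genome is already handled. Clustering by donor is reassuring, but donors usually differ enough to survive a biased kit.

What catches my attention is that the win rests on recovering less Bacillus. An excess could mean that other organisms lysed poorly, in which case a better kit would shrink it by recovering more of them. But the expectation rests on cell counts, which need not equal genome counts. Bacillus can form chains, carry several chromosome copies and produce spores, so the mix could hold more Bacillus DNA than its nominal share. The separately prepared DNA standard cannot reveal that.

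If so, a thorough kit would faithfully show an excess, while one that left spores or tough cells unopened would land nearer the target through two errors cancelling. It would do so in every replicate. Bray–Curtis distances on proportions cannot separate these explanations, and choosing wrongly matters in stool, where thick-walled and spore-forming organisms are abundant. Total Qubit yield offers a clue, but cannot say whose DNA went missing.

I would hold off calling this kit most accurate and add one check: use taxon-specific digital PCR on the existing mock extracts to measure absolute copies recovered per equal input for Bacillus, another tough Gram-positive and an easily lysed Gram-negative. If the kit matches its rivals on Bacillus and recovers more of the others, I would adopt it. If it simply recovers less Bacillus, its lead probably reflects incomplete extraction and should not decide the choice. I am confident the present result is ambiguous, though unsure which explanation will hold.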